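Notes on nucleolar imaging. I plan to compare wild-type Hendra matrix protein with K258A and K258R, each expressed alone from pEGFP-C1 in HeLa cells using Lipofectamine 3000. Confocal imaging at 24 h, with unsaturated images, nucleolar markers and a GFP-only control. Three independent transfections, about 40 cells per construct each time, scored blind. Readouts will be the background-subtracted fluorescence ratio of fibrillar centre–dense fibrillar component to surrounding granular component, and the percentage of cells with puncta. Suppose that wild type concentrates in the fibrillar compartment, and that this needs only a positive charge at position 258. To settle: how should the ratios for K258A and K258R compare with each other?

Following the protein from plasmid to pixel, I start with how much gets made. Transient expression varies widely, and the mutants could differ in stability. A within-nucleolus ratio cancels simple differences in brightness, though it wouldn't cancel saturation of fibrillar binding sites, with excess protein spilling into the granular component. To erase the expected difference, K258R would have to be consistently expressed at saturating levels. With the same vector, single substitutions and about 120 cells per construct, I expect broadly overlapping expression, so this is unlikely and easily checked by plotting ratio against brightness.

Next, the protein has to reach the nucleus and may leave again. Residue 258 lies in a basic nuclear localisation signal and is linked to ubiquitin-dependent export. Alanine could reduce import, while arginine preserves the charge but cannot accept ubiquitin, so it may be retained. These changes affect the nuclear supply, but both measured compartments draw on that same supply. K258A would have to fall almost to background to make its ratio unusable, and weakening one import signal is unlikely to empty the nucleus. Retention might make K258R differ from wild type, but shouldn't bring it down to K258A.

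Finally, the protein partitions within the nucleolus and I draw regions around it. Protein that fails to bind the fibrillar compartment stays in the granular component or nucleoplasm. The markers let me measure those cells even without GFP puncta, and optical blur should only compress the contrast.

If positive charge is all that is needed, K258R should have the higher ratio. I expect it to be clearly above one, like wild type or possibly higher, with puncta in many cells. K258A should be near or below one, with few cells showing puncta.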